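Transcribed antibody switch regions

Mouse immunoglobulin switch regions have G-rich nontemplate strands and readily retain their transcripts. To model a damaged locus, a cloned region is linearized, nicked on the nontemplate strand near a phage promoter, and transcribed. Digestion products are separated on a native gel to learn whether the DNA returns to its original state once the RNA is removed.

Although RNase H normally abolishes S1 sensitivity, a nick can reverse this response. The freed strand may fold into hairpins, leaving the template unpaired when its RNA partner disappears.

Apply both enzymes together, since the gap may be brief. Include unnicked, untranscribed, single-enzyme and enzyme-free controls, and minimize S1 cutting at bare nicks. For DNA length L, nick position n and hybrid length h, a gap yields a band at n and a smear near L − n − h. Verify RNA loss by S9.6 supershift. Support for this behavior is narrow, so test each new region.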